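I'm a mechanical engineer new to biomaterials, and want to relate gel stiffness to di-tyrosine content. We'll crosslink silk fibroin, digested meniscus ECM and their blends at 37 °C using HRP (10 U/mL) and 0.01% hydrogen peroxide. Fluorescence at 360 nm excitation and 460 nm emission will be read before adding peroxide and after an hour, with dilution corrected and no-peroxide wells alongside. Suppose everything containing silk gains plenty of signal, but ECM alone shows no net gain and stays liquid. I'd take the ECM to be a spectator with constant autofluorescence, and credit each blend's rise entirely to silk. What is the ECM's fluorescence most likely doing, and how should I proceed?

What would most people conclude? Silk is rich in tyrosine, while collagen has little, especially after digestion trims its ends. An ECM sample that stays liquid and gains no signal looks inert.

Does staying liquid prove that? No. A few crosslinks can form without building a network. Does a flat reading prove it? Only if nothing was lost while something else was gained.

Could something be lost? I think so. Meniscus ECM carries native fluorophores, including collagen crosslinks and glycation products, that can contribute at 360/460 nm. HRP with peroxide oxidises many aromatic compounds besides tyrosine, and the radicals it makes can attack others. Some native fluorescence could therefore be bleached while new di-tyrosine forms. Di-tyrosine is excited best near 320 nm and emits near 410 nm. Your settings catch only its tail, so a modest background loss could cancel a real gain.

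Do the controls rule that out? Dilution is corrected, and the no-peroxide wells cover settling, thermal changes and photobleaching. But both the bleaching and the crosslinking need peroxide, so those wells show neither.

Which account fits better? The digest should still contain some accessible tyrosine, including that in noncollagenous proteins. I find it hard to believe that active HRP leaves it all alone. In blends, those tyrosines could also couple to silk, even if they rarely find each other in ECM alone.

My best reading is that the ECM is losing native fluorescence while gaining some di-tyrosine signal. I hold that with moderate confidence, since two readings can't separate them. I wouldn't credit each blend's rise entirely to silk or subtract a constant ECM background. Take emission spectra before and after peroxide, exciting at both 320 and 360 nm, to look for opposing changes. For the stiffness relationship, measure di-tyrosine in acid hydrolysates by HPLC against a standard, and report it as the blend's total.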